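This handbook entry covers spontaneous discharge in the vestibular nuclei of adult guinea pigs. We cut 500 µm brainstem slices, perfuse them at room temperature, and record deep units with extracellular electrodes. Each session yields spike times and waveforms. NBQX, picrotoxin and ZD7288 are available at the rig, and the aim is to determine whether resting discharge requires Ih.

1. Establish the exposure from Ih itself. This matters most, because 10 µM ZD7288 can need 70–90 minutes for almost full block in thick, cool adult spinal tissue, and our slices may be similarly slow. A customary 15-minute application risks false resistance. Voltage-clamp a few cells at the usual depth, temperature and flow, delivering 1.5-second steps from −60 to −130 mV. Measure steady-state minus instantaneous current and find when 1 − I(t)/I(baseline) levels off near one. Firing is an unreliable guide because it can persist through partial block.

2. Record baseline during minutes 0–10 to confirm that units are stable.

3. Perfuse 5 µM NBQX and 20 µM picrotoxin during minutes 10–40, using minutes 35–40 as control. This reduces the chance of mistaking lost input for a direct effect.

4. Add 10 µM ZD7288, keeping both blockers present, for the calibrated duration. Without calibration, continue until minute 130 and measure during minutes 125–130. This 90-minute default rests on sparse spinal data, so verify it through step 1 when possible.

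5. Score a unit as inhibited at 20% of control or less. Analyze regular units separately, since irregular firing often reflects synaptic drive. Regular means that the interval standard deviation divided by the mean is below 0.5, using burst onsets for bursting cells.

6. Run vehicle sessions of equal length and inspect waveforms, because rundown or a lost unit can imitate inhibition.

7. Report silencing as support for Ih dependence. It falls short of proof because prolonged ZD7288 can affect other channels and transmitter release.

8. Recalibrate after changing the drug, concentration, thickness, depth or temperature, since each can alter the wait.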